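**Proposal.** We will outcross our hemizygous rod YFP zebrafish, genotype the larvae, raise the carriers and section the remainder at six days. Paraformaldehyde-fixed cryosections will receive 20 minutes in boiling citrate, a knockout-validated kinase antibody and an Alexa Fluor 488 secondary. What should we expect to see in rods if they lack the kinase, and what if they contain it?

**Review.** At first this seems to depend on a harsh step abolishing a signal, which is never assured. Even after ethanol storage and a DNA-digesting treatment, bacteria in milk can yield enough DNA to sequence. In retina, rod YFP can come through boiling and imitate a 488 stain, although results differ among groups and anyone staining carriers should check their line.

That error requires YFP to be in the tissue to begin with. Your carriers go to the nursery, so the sectioned larvae have no transgene and no reporter to survive.

Expect rods lacking the kinase to resemble your routine no-primary control, and rods with detectable kinase to be brighter. Go ahead with the 488 secondary and read the staining as usual.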